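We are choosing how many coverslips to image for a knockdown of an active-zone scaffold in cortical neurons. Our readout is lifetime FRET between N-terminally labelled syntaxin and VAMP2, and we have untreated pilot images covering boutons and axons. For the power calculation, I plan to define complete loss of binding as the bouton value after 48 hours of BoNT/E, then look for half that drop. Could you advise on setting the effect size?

Change the reference before calculating sample size. Cleaving SNAP-25 clears post-fusion cis complexes and shaft FRET, but leaves boutons roughly 16% bound. Your proposed drop therefore mostly measures cis loss, while the pool your scaffold might organise survives.

Instead, calculate bouton minus adjacent shaft binding in your pilot at matched, near-endogenous acceptor levels. Expect about 10–14 points, with silenced boutons somewhat higher. Power for half that difference, using its variation between cultures, and define zero with donor-only cells. Active-zone involvement is still an inference, so the knockdown effect could be smaller.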